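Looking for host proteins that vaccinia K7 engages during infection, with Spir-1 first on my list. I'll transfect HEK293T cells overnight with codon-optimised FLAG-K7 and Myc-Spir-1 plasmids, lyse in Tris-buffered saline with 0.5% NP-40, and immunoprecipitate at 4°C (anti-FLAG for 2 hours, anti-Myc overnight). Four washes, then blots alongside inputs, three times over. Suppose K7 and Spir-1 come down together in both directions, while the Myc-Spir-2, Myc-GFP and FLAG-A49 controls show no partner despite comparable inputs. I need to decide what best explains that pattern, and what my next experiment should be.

The obvious reading is that K7 associates specifically with Spir-1, directly or through a shared partner. Could overexpression have forced this? High concentrations favour weak binding, but general stickiness should also bring K7 down with the related Spir-2, or Spir-1 with A49, another Bcl-2-like viral protein. Both are negative at comparable inputs, so abundance alone explains the pattern poorly. Whether the pair forms at infection levels is the next question. I'll infect cells with vaccinia expressing tagged K7 from its own promoter, immunoprecipitate it and blot for Spir-1, endogenous if detectable, with tagged A49 as the control. A selective K7–Spir-1 association remains the best explanation.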